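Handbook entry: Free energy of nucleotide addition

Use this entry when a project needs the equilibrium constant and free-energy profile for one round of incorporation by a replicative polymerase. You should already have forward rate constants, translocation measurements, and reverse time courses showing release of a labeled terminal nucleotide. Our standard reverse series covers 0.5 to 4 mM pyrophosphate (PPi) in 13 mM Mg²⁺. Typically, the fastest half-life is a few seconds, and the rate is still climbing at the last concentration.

Reverse rates arise from PPi binding to the pretranslocated complex. When that state is rare, saturation can lie beyond Mg-PPi solubility, roughly 5 mM, and stopping there leaves the profile poorly constrained.

1. Confirm that PPi needs metal to bind, then add it to magnesium-free enzyme–DNA. Start with Mg²⁺, because fresh mixtures stay dissolved for about 30 seconds.
2. Include 20 µM matching unlabeled dNTP with the Mg²⁺ to prevent label reincorporation and further shortening.
3. Titrate to about twice Kd,app, staying below total Mg²⁺. Time the turbidity, because several half-lives must precede it.
4. Fit k = kmax[PPi]/(Kd,app + [PPi]) without scaling for metal occupancy. When nucleotide release limits the rate, scaling distorts the constants and every energy derived from them.
5. Check the curves, since this behavior is established for only one enzyme. Late stalling suggests precipitation, while falling early rates call for retesting with more Mg²⁺.
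6. Fit both directions globally, including translocation, because Kd,app can exceed the intrinsic Kd severalfold. Then calculate each step's ΔG° = −RT ln K.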